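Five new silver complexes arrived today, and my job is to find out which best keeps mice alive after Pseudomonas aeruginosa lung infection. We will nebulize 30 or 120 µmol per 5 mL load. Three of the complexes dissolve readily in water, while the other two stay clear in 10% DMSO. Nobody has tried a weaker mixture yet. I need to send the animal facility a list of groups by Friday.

The decision that matters most is to leave the three soluble complexes in sterile water at both loads. Using 10% DMSO for all five looks fair, but the solvent cancels only if it affects every arm equally. It appears instead to interact with dose, costing soluble silver most or all of its high-dose protection, so that more drug looks worse.

For the remaining pair, I will find the smallest common DMSO percentage that keeps 120 µmol dissolved in 5 mL. My list then needs two infected shams, one for water and one for that mixture, alongside the treated mice.

To connect the two sets, I will add bridging arms in which the soluble complexes are given in the DMSO mixture. Both loads would be ideal. If cages run short, I will keep 120 µmol, because the low load could miss the trouble.

Benefit is survival minus that of the matching sham, and the interaction is DMSO benefit minus water benefit at each load. I will report confidence intervals and test a dose-by-vehicle term in a survival model. The evidence for this effect is slim, so these arms are my own check. If they differ by vehicle, I will rank only within vehicles.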